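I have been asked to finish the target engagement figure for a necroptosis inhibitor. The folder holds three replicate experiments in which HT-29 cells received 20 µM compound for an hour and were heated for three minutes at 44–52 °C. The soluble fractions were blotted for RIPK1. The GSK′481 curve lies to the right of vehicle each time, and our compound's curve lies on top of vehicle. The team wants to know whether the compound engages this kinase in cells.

An unchanged curve would be uninformative if this were endogenous RIPK3, where even the known binder GSK′872 produces no detectable shift. I would then need recombinant protein to decide. These blots are for RIPK1, however, and GSK′481 stabilized it in every run, so the assay can detect engagement here.

I will analyze them as usual, normalizing the bands to the lowest temperature, fitting melting temperatures and subtracting vehicle. If the fits confirm the overlap, I will report no detectable cellular RIPK1 engagement at 20 µM, with the reference shown alongside.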